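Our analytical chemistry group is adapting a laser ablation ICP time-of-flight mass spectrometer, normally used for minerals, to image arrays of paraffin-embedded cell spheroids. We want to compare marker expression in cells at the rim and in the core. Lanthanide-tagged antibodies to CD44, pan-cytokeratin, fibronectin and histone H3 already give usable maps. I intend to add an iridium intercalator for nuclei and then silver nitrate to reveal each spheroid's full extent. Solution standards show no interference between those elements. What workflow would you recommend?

I recommend keeping the iridium and defining the spheroids with your antibodies, without any silver. Your standards show that the spectrometer separates the elements, but they cannot show what the stains do on a slide. As little as 10 µM silver nitrate after the intercalator can leave flakes of both metals, which any elemental imager will record. These can resemble nuclei and distort your rim and core averages. Excluding the silver masses afterward would still leave the misplaced iridium.

First, take the arrays from the antibody solution through two changes of Tris-buffered saline. Give them ten minutes in intercalator, five minutes in fresh buffer and a brief desalting dip in doubly distilled water. Leave them at room temperature to dry overnight.

Second, acquire the maps and choose well-stained cytoplasmic, membrane and matrix channels that jointly cover both rim and core. Your cytokeratin, CD44 and fibronectin are good candidates. Normalize each as (counts − P0.5)/(P99.5 − P0.5), where P denotes that channel's percentile. Set negative values to zero and cap the rest at one. Their pixelwise mean is the outline to supply to your segmentation software alongside the nuclear map.

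Third, verify that iridium and H3 agree. Superimpose the counterstain channels to search for shared particles and obtain Pearson coefficients from the cell means. Examine the images behind any odd association before calling it biology. Reserve a neighboring section if you want conventional histology, since ablated tissue cannot be restained.

Little is established about how much flaking to expect or why it happens. Buffer chloride is a possible contributor, but washing it out or using less silver has not been shown to solve it. If silver proves indispensable, test three spare sections with iridium, silver and both. Rinse with water before silver, begin around 10 µM, and accept the pairing only with no flakes and unchanged nuclear staining.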